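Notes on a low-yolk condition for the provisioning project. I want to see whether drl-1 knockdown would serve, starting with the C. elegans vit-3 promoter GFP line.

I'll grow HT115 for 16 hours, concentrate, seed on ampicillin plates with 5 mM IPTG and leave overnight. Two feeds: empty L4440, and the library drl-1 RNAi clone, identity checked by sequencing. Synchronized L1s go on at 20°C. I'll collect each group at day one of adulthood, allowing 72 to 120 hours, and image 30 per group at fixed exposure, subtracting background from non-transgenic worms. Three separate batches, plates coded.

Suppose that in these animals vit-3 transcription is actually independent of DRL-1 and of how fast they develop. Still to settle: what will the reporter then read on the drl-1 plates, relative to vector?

Let's follow the signal from promoter to camera. The reporter tracks vit-3 transcription, which we are supposing responds to neither DRL-1 nor developmental speed. Any difference between the feeds must therefore enter by another route.

One route is off-target silencing. To dim the reporter appreciably, the drl-1 double-stranded RNA would need a close sequence match to the transgene or one of its regulators, and would have to silence it efficiently. We have confirmed the clone's identity, and nothing here suggests such a match. We can quickly compare the insert against the transcriptome, but a substantial effect is unlikely. Both feeds also share the bacterial strain, vector backbone and induction conditions.

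Another route is the condition of the worms when we image them. Vitellogenin expression climbs steeply in early adulthood, so delayed animals would look dim at a fixed clock time. We avoid that by collecting each group at its own first day of adulthood. Knockdown animals may also be smaller, which would lower total fluorescence per worm. Mean intensity over the intestine is much less sensitive to size, and modest differences in thickness or autofluorescence should matter little against a bright reporter.

We should therefore expect the drl-1 plates to read about the same as vector, with a ratio near one for background-subtracted mean intestinal intensity, even if the worms reach adulthood later. Under our supposition, this reporter would give us no reason to adopt drl-1 knockdown as the low-yolk condition.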